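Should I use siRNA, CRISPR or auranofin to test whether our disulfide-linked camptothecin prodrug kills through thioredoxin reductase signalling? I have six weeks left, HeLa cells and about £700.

I'd use siRNA against TXNRD1, with auranofin as a cheap supporting experiment. Making and validating CRISPR clones would take most of your six weeks, while auranofin alone is too toxic and unselective to settle it.

1. In weeks one and two, test two independent siRNAs and a non-targeting control at 10 nM. Confirm knockdown at 48 to 72 hours by blot or activity assay, aiming for at least 80%. Borrow transfection reagent and antibody if possible, since buying everything could exhaust your budget.
2. In weeks three to five, run three independent dose responses with the prodrug and free camptothecin, dosing 48 hours after transfection and reading 48 to 72 hours later. SRB or crystal violet avoids a redox-dependent readout.
3. Alongside these, try auranofin at about 0.5 to 1 µM, added an hour beforehand, lowering the dose if it kills on its own. Keep week six for repeats.

If knockdown protects against the prodrug but not camptothecin, the enzyme probably helps release the drug. A similar shift in both suggests a downstream effect or slower growth, since camptothecin kills mainly in S phase.

No shift is less conclusive, because residual enzyme may suffice and glutathione also cleaves disulfides. In that case, deplete glutathione with 100 µM buthionine sulfoximine for 24 hours and retest.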